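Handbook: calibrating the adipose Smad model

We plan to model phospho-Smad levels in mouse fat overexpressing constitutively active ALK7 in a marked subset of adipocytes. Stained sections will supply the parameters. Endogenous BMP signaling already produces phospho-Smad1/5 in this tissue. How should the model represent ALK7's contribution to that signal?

1. Allow a negative contribution. Activated Baboon, a fly relative, raises phospho-Mad in Mad-overexpressing cultures yet erases the wing pouch gradient. An additive model would fail if ALK7 behaved similarly.
2. Where phospho-Smad1/5 is normally high, divide marked-cell intensity by unmarked-cell intensity. A ratio below that of driver-only mice stained alongside indicates inhibition.
3. Deplete Smad2/3 with and without ALK7, since preferred substrates might conceal Smad1/5 phosphorylation.
4. Repeat with BMP type I receptors depleted, to identify the source of any gain.

Fit inhibition and production separately, keeping whichever terms these measurements support.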